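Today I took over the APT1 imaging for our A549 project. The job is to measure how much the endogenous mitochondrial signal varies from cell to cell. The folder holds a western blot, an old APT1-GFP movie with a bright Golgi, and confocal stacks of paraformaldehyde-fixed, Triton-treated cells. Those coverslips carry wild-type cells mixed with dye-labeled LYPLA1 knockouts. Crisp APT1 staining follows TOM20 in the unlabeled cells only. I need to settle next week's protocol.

My first question is whether this antibody can see native APT1 after ordinary processing. Sometimes a good blot comes with no specific stain, presumably because the epitope is buried. If both genotypes looked alike, I would drop the permeabilization step and try retrieval, using pH 9.0 Tris-EDTA with 5% SDS for 30 minutes and then 95°C for 5 minutes.

Here the knockouts are dark right beside stained wild-type neighbors that shared every solution. That answers my question, and I am staying with Triton. Denaturing the cells could extract protein and add noise to the very variation I am measuring.

The movie does not change my mind. Golgi and plasma membrane localization seems to be an effect of attaching a fluorescent protein, and mitochondria are where I would expect most native staining.

Not every lab gets the same APT1 result, so I will retain the mixed cultures as a running check. I will acquire unsaturated stacks, build masks from TOM20, subtract the knockout background, and record mean intensity per cell.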